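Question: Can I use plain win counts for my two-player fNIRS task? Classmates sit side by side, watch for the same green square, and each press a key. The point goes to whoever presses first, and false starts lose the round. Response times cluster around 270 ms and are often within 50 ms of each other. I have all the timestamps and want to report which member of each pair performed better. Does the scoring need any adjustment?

Best answer: Plain counts are fine. Fast responses cause trouble in cooperation games that reward gaps below (RT1 + RT2)/8, where two people racing independently can appear coordinated. Those games call for a tighter margin at short response times. Your point goes to the first press, so speed is the skill being measured and similar times earn nothing. Keep your scoring, and report wins, response times and false starts. Findings with these games vary between labs, so check in your own data that the winners are also typically faster.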